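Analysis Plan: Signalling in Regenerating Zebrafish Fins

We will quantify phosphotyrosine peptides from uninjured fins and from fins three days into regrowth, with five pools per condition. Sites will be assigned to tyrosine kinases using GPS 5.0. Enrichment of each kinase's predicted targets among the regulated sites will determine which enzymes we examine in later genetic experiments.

We will not default to the strictest threshold, since tightening makes GPS 5.0 substrate sets more alike for human tyrosine kinases. To find the direction in zebrafish, we will threshold scores for known phosphosites at false-positive rates of 15% and 4%, recording coverage and each kinase pair's Jaccard index (intersection size divided by union size). Pairs reaching about 0.5 will be flagged, and kinases sharing a signal will advance together. If tightening lowers overlap or leaves it low, we will adopt the strictest threshold with adequate coverage. Otherwise, we will test enrichment at both.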